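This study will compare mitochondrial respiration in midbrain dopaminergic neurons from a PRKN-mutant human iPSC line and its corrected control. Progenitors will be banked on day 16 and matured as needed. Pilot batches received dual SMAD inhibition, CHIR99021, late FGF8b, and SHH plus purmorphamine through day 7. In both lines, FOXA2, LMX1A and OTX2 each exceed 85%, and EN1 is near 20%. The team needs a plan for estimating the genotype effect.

**Identity before banking.** The estimate may describe the wrong neurons if the progenitors are incompletely patterned. High FOXA2, LMX1A and OTX2 cannot exclude this, because they plateau while continued Hedgehog stimulation can still markedly increase EN1. We will therefore settle purmorphamine duration first.

**Calibration.** Each line will undergo at least three differentiations with 2 µM purmorphamine on days 1 to 7 or days 1 to 16, with all other conditions and harvest day fixed. This check is necessary because evidence for extension is sparse. The endpoint will be stained EN1/LMX1A double-positive cells divided by total nuclei. We will select the schedule that is consistently higher in both lines and maintains FOXA2 and OTX2. Any CHIR or harvest adjustments will follow separately.

**Acceptance.** Banks must show OTX2 in EN1-positive cells and low GBX2 and KROX20, to exclude hindbrain. Matured TH-positive neurons must retain EN1 and FOXA2.

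**Genotype effect.** We will compare respiration under one shared schedule, treating each differentiation as a replicate and reporting its EN1/LMX1A fraction alongside.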